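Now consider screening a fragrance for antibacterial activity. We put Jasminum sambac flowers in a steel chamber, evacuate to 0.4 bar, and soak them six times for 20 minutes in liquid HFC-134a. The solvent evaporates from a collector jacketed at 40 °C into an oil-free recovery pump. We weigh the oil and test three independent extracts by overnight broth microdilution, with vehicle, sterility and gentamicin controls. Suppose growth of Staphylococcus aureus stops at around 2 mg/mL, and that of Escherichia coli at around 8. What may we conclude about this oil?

Let's follow the solvent first, since leftover HFC-134a could add weight or enter the assay. It boils at −26 °C and has a vapour pressure near 10 bar at 40 °C, so it escapes readily during recovery, weighing and dilution. Even a few percent remaining would barely shift a twofold dilution series, which would take something approaching half the sample's mass. It is also too unreactive for traces to be a plausible antibacterial, and the oil-free pump adds no lubricant.

Next we look at the wells. Fragrance components can evaporate or separate into droplets, so the dissolved concentration may be below what we added. That could move an endpoint by a dilution or so, but would tend to understate potency. Our vehicle control covers inhibition by the carrier.

We may conclude that the oil itself inhibits both tested strains, with nominal MICs of about 2 mg/mL for S. aureus and 8 mg/mL for E. coli. The roughly fourfold difference fits the protection given by the Gram-negative outer membrane. This is weak activity, roughly a thousandfold or more below gentamicin's usual potency, and it does not establish killing, identify the active constituents or imply therapeutic value.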